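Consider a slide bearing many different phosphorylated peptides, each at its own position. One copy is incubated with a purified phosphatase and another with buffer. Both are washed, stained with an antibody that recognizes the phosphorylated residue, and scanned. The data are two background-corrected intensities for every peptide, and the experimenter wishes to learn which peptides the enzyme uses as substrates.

Within the linear range, intensity is proportional to the amount of phosphopeptide the antibody can reach. Let d be the fraction chemically altered by treatment, and m the fraction of the remainder covered by protein. Then

treated signal = buffer signal × (1 − d)(1 − m),

so the observed loss is

L = 1 − treated/buffer = 1 − (1 − d)(1 − m).

This is one equation with two unknowns. A loss of 0.8 fits d = 0.8 with no coverage, or m = 0.8 with no reaction. Replication sharpens L without separating them, so other measurements must.

First, drive m toward zero. Before staining, wash both slides in 6 M and then 3 M urea, for 20 minutes each, and rinse with water. Check for retained enzyme with an antibody against it. The remaining loss approximates d.

Second, d includes the work of contaminants, so test whether it disappears with an equal concentration of catalytic mutant. Shared hits need investigation, because a trapping mutant can raise m on true substrates.

Third, d does not identify the product. Incubate soluble peptide with enzyme and quantify both forms by HPLC over time. Accumulating dephosphorylated peptide establishes a substrate.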